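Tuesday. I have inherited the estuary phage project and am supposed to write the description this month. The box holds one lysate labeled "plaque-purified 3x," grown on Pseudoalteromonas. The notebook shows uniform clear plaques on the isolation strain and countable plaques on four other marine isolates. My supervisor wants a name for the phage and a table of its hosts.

What tells me there is only one phage to name? Three pickings can leave two unrelated phages together, and uniform plaques do not exclude that. My table could be two host lists merged. I need a de novo assembly from this very tube, with every well-covered contig examined, plus electron micrographs to check for separate particle sizes. If I find two of each, with clearly different tails, I can tentatively pair them, since tail length scales roughly with tape measure gene length. Then I will identify each host's plaques by PCR. For now, my heading is "Hosts of the lysate, purity unconfirmed."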